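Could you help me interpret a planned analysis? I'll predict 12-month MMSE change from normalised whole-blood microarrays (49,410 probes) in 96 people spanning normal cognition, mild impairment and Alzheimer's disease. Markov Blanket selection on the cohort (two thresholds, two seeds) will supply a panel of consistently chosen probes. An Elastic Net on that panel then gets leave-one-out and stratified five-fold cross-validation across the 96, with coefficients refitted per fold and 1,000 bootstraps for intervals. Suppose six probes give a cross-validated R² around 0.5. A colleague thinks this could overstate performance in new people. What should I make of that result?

Cross-validation estimates performance in new people only when the held-out outcomes played no part in building the model. Your selection step searches 49,410 probes using all 96 outcomes, so every test person has already helped choose the panel. With so many candidates, six probes could produce much of that R² through chance correlations. Refitting coefficients, changing seeds and bootstrapping all preserve this leak.

Your colleague is therefore right: 0.5 is probably a substantial overestimate, and true performance could be near zero. Repeat the entire selection and tuning inside each training fold, and report that R² alongside one from a model using only age, diagnosis and baseline MMSE.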